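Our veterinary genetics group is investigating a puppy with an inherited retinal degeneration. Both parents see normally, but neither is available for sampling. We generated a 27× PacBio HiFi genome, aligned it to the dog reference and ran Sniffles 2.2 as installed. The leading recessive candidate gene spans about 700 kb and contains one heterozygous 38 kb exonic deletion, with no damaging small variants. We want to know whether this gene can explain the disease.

Each homologue supplies half the reads, so copy number equals 2 × local depth / diploid depth. Losing one copy gives a depth ratio of 0.5. Sniffles rejects deletions over 50 kb when the centre-to-flank ratio exceeds roughly 0.66, so modest unevenness can hide a larger deletion opposite yours. The genotype is therefore undetermined until you plot depth across the gene and several flanking megabases. Rerun with `--long-del-coverage 1.5`, confirming additions through depth and junction reads. Read large gains from depth, since tuning and realignment may fail. Evidence comes from limited Nanopore data, so test known HiFi positives.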